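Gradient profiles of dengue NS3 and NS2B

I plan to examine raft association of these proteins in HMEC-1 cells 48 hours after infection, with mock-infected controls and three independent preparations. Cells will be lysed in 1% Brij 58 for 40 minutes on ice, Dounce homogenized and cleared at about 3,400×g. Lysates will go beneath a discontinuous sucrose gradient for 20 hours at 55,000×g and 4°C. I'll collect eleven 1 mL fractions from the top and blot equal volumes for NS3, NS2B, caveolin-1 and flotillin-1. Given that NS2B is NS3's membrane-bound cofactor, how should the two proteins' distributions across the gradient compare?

Let's start with what holds the pair together. NS2B sits in the membrane, and its hydrophilic segment wraps tightly around the NS3 protease domain. NS3 has no transmembrane segment, but cold, nonionic Brij 58 should preserve that association, so NS3 should travel wherever its NS2B goes. Both come from one polyprotein, so we don't expect a large excess of either at synthesis.

Now, Brij 58 is mild and could leave ordinary ER membrane undissolved and buoyant. That is quite plausible, and our caveolin-1 and flotillin-1 blots wouldn't reveal it, since they only show where raft material goes. Does it upset the comparison between our two proteins? They are in the same tube and largely in the same complex, so incomplete solubilisation should carry both upwards together. It limits what we can call the floating material, but gives us no reason to expect them to separate.

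What doesn't cancel is detection. We have different antibodies, and NS2B is about 14 kDa against about 70 kDa for NS3, so transfer and sensitivity will differ. A faint NS2B band could disappear where NS3 remains visible. That could distort the tails, but is unlikely to move a clear peak. We can use a 0.2 µm membrane and express each fraction as a share of that protein's own total, within the linear range.

We should therefore expect broadly matching profiles, with NS3 and NS2B peaking together in the light fractions around the sucrose interface, overlapping caveolin-1 and flotillin-1. Solubilised complexes should remain in the dense bottom fractions, where any free or cleaved NS3 may add some extra signal. Mock lanes should lack both viral proteins. We can report that as co-flotation in Brij-resistant membranes. Before calling those membranes rafts, we should check that transferrin receptor and an ER marker such as calnexin stay largely below, and that cholesterol depletion shifts the viral proteins downwards.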